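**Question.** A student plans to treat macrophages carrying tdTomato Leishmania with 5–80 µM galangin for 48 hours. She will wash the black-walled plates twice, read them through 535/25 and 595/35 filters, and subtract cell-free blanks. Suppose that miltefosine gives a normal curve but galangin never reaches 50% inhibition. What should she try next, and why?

**Model answer.** The design counts on filters to separate a reporter from an additive that fluoresces in another colour. Emission bands are broad, however, and the edge of an abundant emitter can rival the peak of a scarce one. In frozen leaves, light from photosystem II extends right through the band used to measure photosystem I, and is mistaken for energy transferred to it.

Galangin, though mainly green, probably intrudes on tdTomato in this way. With these filters it raises background in macrophages from about 30 µM. Rising background offsets falling parasite signal, so an inhibitory compound appears inactive. Extending the doses would worsen this, and miltefosine's success validates only the reporter.

She should change the readout, because background from flavonol aglycones can survive both her washes and her subtraction. She should repeat the series on chamber slides, stain with Giemsa and count amastigotes in 200–500 macrophages per culture. The infection index is percentage infected × mean amastigotes per infected macrophage. Fitting 100 × (1 − treated index/vehicle index) against dose gives the IC50. She should also read washed, uninfected macrophages at every dose, and discard fluorescence results wherever their background exceeds vehicle variation.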